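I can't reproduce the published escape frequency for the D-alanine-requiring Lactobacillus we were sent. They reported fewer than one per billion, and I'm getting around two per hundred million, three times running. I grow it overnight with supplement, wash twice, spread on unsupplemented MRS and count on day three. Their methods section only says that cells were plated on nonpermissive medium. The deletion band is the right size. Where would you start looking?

I'd start with the medium. MRS contains extracts and digests that can supply traces of D-alanine, and their "nonpermissive medium" may have been defined. First restreak 10 to 20 colonies on MRS with and without supplement, since the result separates the main causes.

- If they still need D-alanine, you are probably counting cells fed by the medium, carryover or dying neighbours. Wash three times and spread the same number of cells over ten times as many plates.
- If they grow unsupplemented and carry the deletion, they are probably suppressors, which a correct band cannot exclude. Test them on defined medium, and sequence a few alongside the parent.
- If they lack the deletion, suspect contamination or a mixed stock. Repurify the strain, and check with primers inside the deleted gene, since a PCR on the bulk culture will miss rare wild-type cells.

Next, grow three cultures from separate colonies and plate each on MRS and on defined medium without D-alanine, confirming that both support growth when supplemented. Screen at least three billion viable cells per condition, because zero colonies from fewer cannot establish their limit. Count daily, as an earlier endpoint could explain the gap.

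Their medium might also have undercounted by letting weak-walled escapees burst. That is uncertain in Lactobacillus, so check by plating on the defined medium with and without 100 g/L sucrose and 5 mM magnesium sulfate for osmotic protection. Confirm colonies on the medium that yielded them, and base containment claims on the highest confirmed frequency.

Ask the authors for their medium, plating density and counting day. If confirmed escapes persist under matched conditions, report your figure with those conditions.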